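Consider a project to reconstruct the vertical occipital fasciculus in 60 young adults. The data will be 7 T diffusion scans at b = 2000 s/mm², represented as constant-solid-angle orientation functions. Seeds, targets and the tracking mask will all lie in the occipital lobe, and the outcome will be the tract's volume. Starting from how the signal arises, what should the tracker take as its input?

Feed the tracker the orientation functions exactly as fitted. Water diffuses most readily along axons, so signal attenuation varies with direction. This yields an amplitude F(v,d) for each voxel v and direction d, and streamlines preferentially follow large amplitudes.

In deep frontal white matter, dominant anterior–posterior amplitudes consequently block lateral routes from the cingulate. When those routes are missing, one tracks on F divided by its across-subject standard deviation there.

An occipital streamline never samples those voxels, so that division could not affect it. Track on F and measure the volume as usual.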